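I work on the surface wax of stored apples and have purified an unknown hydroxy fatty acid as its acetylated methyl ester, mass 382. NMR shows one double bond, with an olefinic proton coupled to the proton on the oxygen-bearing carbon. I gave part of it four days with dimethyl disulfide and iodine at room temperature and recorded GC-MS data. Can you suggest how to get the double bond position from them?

Spectra from this kind of sample come mainly from substitution products. Your acetate is allylic, so it leaves and a methylthio group enters at either end of the three-carbon unit, with one double bond retained. Further addition to give tris(methylthio) compounds stays minor. Reading two strong fragments as the halves of an ordinary adduct would therefore mislead you.

Find the thioether pair at mass 370, and examine successive scans because the isomers may coelute. Subtract 86 from each isomer's sulfur-containing cleavage ion to obtain the masses of the two groups flanking the unit. These should sum to 284. For support, the smaller tris peaks, mass 464, should give ions at each flanking mass plus 60. Two thioethers are no evidence of two acids in your wax.

To finish, hydrogenate untreated ester over Adams' catalyst before any hydrolysis. Acetylate and methylate as needed, then place the oxygen from its alpha-cleavage ions. It occupies one end of the unit, and the native double bond connects the remaining two carbons.

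If you try the free alcohol instead, expect mostly normal bis adduct after a day, but avoid acid hydrolysis, which returns you mainly to thioethers.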